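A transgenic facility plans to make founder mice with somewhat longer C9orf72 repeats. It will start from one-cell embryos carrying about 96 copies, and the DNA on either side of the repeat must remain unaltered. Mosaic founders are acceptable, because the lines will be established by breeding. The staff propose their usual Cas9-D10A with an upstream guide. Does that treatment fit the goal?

A founder's alleles are the products of repair in the early embryo. A useful allele must satisfy two conditions, a longer tract and unchanged flanks. The useful fraction is thus the chance of a gain multiplied by the chance that a gained allele has clean flanks.

The first factor is the problem with nicking at certain triplet repeats. In mouse embryonic stem cells, D10A produces no detectable expansion of a 400-copy FXN tract or a 60-copy TCF4 tract, and wild-type Cas9 is needed instead. These embryos, however, carry C9orf72 at close to 100 copies. An upstream nick does lengthen that tract, including at the one-cell stage.

The second factor also favors the nick, which spares the neighboring DNA. In stem cells, a full cut leaves small indels in most C9orf72 clones and shortens the tract at least as often as it lengthens it. The costs of nicking are modest gains and frequent mosaicism, and the facility accepts both. None of this depends on knowing why the loci behave differently.

The procedure follows from those conditions.

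1. Complex D10A with one guide that nicks just upstream of the repeat.
2. Deliver it to one-cell embryos under the facility's established conditions, and transfer them to recipients. Begin with a small cohort to check the yield, because results differ between laboratories.
3. Amplify across the repeat from each pup's biopsy, alongside DNA from the carrier parent. Expect some animals to show several lengths, and never count an absent product as growth.
4. Confirm longer alleles by long-read sequencing, and verify both flanks.
5. Breed the positive founders and size the repeat in their offspring, since a mosaic animal's biopsy need not match its germ line.

Both factors support the staff's proposal, so the facility should proceed with the upstream D10A nick.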